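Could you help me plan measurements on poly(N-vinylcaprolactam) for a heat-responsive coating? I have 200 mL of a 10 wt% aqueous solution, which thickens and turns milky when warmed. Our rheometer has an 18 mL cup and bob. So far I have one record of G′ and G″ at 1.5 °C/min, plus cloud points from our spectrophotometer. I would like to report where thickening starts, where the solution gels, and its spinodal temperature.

Settle the heating rate first, because every temperature you take from a ramp depends on it. Do not subtract a correction for sample lag. Fast ramps can actually read low, possibly because the sensor warms more slowly than the liquid. That explanation is unproven and findings differ between laboratories, so establish the direction on your instrument.

1. Run ramps at 0.2, 0.5, 1 and 2 °C/min, using 5 rad/s and a strain in the linear range. Load a fresh portion each time, since associations dissolve slowly.

2. Plot the G′ upturn temperature against rate and keep only the slow plateau. If the slowest two disagree, go slower. Check the offset with an immersed thermocouple. Reading minus sample temperature is about rate × (sample lag time − sensor lag time). Do not borrow a rate trend from the spectrophotometer, which may shift the opposite way.

3. At an accepted rate, confirm that the upturn stays put over 1–30 rad/s. Report it as a pre-gel onset, since it can precede both gelation and clouding.

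4. Run isothermal frequency sweeps at closely spaced temperatures. The gel point, if there is one, is where tan δ = G″/G′ is independent of frequency. Calculate n = 2δ/π there, with δ in radians.

5. On your slow ramp, locate gelation where G′/cos(nπ/2) crosses G″/sin(nπ/2). The raw crossover can be several degrees too high when n is well above 0.5.

6. Only if gelation precedes clouding, plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. Fit the last straight stretch between the gel and cloud points, because cluster growth alters the earlier slope. Extrapolate to zero and take the reciprocal of that 1/T value as the spinodal.

7. Compare this estimate with the local minimum in G″, which fast heating can erase. Scattering may give a somewhat different spinodal.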